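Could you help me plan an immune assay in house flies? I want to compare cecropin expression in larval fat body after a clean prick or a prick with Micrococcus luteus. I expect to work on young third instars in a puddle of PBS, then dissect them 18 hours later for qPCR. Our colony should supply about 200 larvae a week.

Fat body measurements made after injury depend on the larva keeping that tissue inside until dissection. Early third instar Drosophila can lose fat body and gut through a puncture made in PBS, so I would allow for the same in your maggots. Pricking under mineral oil is an unproven remedy, but it is the one I would try first.

Spend about 60 larvae from the first week's supply on choosing the medium. Prick them yourself, alternating between PBS and enough oil to cover the animal. Use one needle and one lateral site near the rear, and chill both sets equally. Note any escaping tissue, then count intact survivors with dark clots the next morning.

For the assay itself, coat larvae with Micrococcus in PBS before they enter the wounding drop. Give clean-pricked and unpricked controls the same medium and chilling, and discard anything with organs showing.

If both pilot sets fare badly, work on needle depth and grip. If both fare well, stay with PBS. If oil clearly preserves more larvae, run the second week's assay under oil.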